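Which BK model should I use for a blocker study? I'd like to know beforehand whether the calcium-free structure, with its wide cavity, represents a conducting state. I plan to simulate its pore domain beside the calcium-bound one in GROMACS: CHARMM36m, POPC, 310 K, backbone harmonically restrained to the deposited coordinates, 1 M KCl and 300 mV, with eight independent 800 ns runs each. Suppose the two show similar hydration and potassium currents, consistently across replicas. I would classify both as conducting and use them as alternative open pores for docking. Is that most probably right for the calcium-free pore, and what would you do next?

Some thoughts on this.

Calcium-free BK is rarely open without strong depolarization, and the structure was determined with no membrane voltage. My starting expectation is therefore that it represents a closed state, however wide its cavity looks. Real BK can open at 300 mV without calcium, but that uses voltage sensors and motion, and this restrained pore domain has neither.

So could a closed structure conduct in this setup? Eight long runs make chance an unlikely explanation, but they all share the same biases. High salt and voltage can favor wetting and permeation, which is one concern. The restraints worry me more. BK seems to lack a tight bundle crossing, so closure plausibly depends on its more hydrophobic calcium-free cavity losing water or admitting lipid tails through side openings between the inner helices. Both processes can be sensitive to small helix movements. Pinning the backbone to deposited coordinates could prevent that relaxation and hold a water-filled path open, while lipids initially placed outside may never enter. With nearly identical selectivity filters limiting the flux, the two models would then give similar currents very reproducibly. The calcium-bound control shows that the setup can conduct, but nothing shows that it can close.

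I therefore think that calling the calcium-free pore conducting is probably wrong. I'm fairly confident of that, and less sure whether drying or lipid occlusion would be the missing event.

Next I'd rerun both structures with the pore backbone released after equilibration, preferably in the full channel so that its own domains maintain the state. I'd also allow a long equilibration at zero voltage and physiological salt before applying a modest field, following cavity water and lipid entry alongside current. I expect the calcium-free pore to lose most of its conduction. For open-pore blocker docking, I'd use the calcium-bound model.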